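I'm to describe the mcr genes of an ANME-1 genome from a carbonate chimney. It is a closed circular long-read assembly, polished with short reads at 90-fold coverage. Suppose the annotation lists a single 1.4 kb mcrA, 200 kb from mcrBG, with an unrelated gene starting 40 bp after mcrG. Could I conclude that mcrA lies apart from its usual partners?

Long-read frameshifts are the obvious worry with a short gene, but deep short-read polishing makes them unlikely.

What gives me pause is trusting a gene list to say that something isn't there. Software looking for recognisable genes can pass over fragments. In ANME-1 drafts, a contig can stop inside the operon's mcrA, leaving that remnant uncalled and a truncated, integrase-flanked second copy as the only entry. The table would look much like mine.

But that requires an assembly break inside the gene. My chromosome is closed, and the sequence runs straight from mcrG into something else. There is no contig end to create a remnant, and no room for a 1.7 kb gene in 40 bp.

So yes, I could. I'll read the arrangement from the annotation as usual, and report a short mcrA separate from mcrBG.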